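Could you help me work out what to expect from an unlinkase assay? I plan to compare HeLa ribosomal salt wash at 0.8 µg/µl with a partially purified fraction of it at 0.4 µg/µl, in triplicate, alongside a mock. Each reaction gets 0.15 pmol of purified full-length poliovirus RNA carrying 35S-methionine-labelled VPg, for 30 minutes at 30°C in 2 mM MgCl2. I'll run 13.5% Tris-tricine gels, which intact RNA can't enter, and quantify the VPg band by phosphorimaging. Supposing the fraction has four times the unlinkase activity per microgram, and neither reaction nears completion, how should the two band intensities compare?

The comparison depends on the total activity in each tube. With equal reaction volumes, the fraction supplies half as much protein at four times the activity per microgram. Since neither reaction nears completion, released VPg should be roughly proportional to that total.

The main thing I would consider is nuclease in the salt wash. Digestion could leave labelled VPg on a short RNA remnant that enters the gel, inflating the crude sample's signal and shrinking the ratio. To be counted as product, though, that remnant would have to be trimmed to within a nucleotide or a few of the linkage. Scattered cuts in a 7,500-nucleotide RNA mostly leave labelled fragments that stay near the well or run well above free VPg, and even a short remnant adds appreciable mass and charge to a 22-residue peptide. Erasing the difference would require as much comigrating remnant as true product in the salt wash lane, which is unlikely in this short incubation. An RNase A-digested substrate lane would show you where such remnants run.

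Substrate depletion could also compress the ratio slightly. As a rough first-order example, 10% release by the salt wash would correspond to 19% by the fraction, which hardly changes the answer.

After subtracting the mock, expect the partially purified fraction's VPg band to be about twice as intense as the salt wash band. Dividing each signal by the protein added should recover the roughly fourfold difference in specific activity.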